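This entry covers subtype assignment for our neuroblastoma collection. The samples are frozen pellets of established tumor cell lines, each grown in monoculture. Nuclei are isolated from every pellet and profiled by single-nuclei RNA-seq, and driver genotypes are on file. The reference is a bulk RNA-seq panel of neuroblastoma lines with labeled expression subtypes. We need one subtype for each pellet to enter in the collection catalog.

1. Sum raw counts from all nuclei that pass quality control. In tissue, unevenly recovered stromal and immune nuclei can pull a tumor away from its subtype, which is the reason for selecting neoplastic nuclei there. These pellets are tumor monocultures, so there are no normal cells to remove.

2. Keep the lines unintegrated, because integration can erase genotype differences.

3. Quantile-normalize to the panel's log-scale distribution so that the scales match.

4. Fit reference genes against batch and known genotype. For each gene, subtract the new samples' mean departure from their genotype expectations. Nuclear and whole-cell RNA still differ in pure cultures.

5. Take the panel's clustering genes, and fill any gaps from the mean of about 15 nearest bulk samples by cosine distance. Center consistently, project into the fixed embedding, and label from neighbors, so that the subtype definitions stay unchanged.

6. Confirm calls with markers, centroid correlations and bulk RNA from the same line where available. Labs have had mixed results transferring bulk labels to nuclei, so check yours.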